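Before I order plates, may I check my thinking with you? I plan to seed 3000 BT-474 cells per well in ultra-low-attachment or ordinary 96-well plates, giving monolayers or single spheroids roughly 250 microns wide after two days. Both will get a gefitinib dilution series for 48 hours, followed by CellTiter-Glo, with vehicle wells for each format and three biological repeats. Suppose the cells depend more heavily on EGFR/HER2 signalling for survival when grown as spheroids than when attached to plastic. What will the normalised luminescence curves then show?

Let's see. CellTiter-Glo reports ATP, which roughly tracks the amount of living cell material. Gefitinib inhibits EGFR and, at higher concentrations, dampens HER2 signalling, so cells that need that pathway more for survival should lose more ATP at a given dose.

Could the spheroids keep the drug out and mask that? Gefitinib is a small, membrane-permeable molecule with only about 125 microns to travel and 48 hours to do it, so I wouldn't expect that to matter. The formats may differ in baseline ATP or extraction efficiency, but dividing each by its own vehicle wells largely cancels this. Monolayers may grow faster and show some growth inhibition, but BT-474 cells divide slowly, which limits that contribution over two days.

Both curves should therefore start near 100% and fall with dose, with the spheroid curve falling earlier. You should see it shifted to the left, with a lower IC50, less signal remaining at intermediate doses and possibly a lower plateau.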